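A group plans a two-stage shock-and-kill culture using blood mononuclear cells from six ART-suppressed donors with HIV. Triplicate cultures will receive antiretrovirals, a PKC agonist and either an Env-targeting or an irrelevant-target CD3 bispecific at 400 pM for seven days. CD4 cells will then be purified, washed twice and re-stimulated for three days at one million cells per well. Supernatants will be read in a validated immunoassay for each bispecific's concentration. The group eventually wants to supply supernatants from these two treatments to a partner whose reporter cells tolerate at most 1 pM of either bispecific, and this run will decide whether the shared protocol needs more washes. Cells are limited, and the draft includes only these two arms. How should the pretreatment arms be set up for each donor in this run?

I first want to know whether carryover is even plausible. Going from 400 pM to 1 pM requires a 400-fold reduction. If I assume each wash leaves 50 µL of 5 mL, two washes give 100 × 100 = 10,000-fold dilution, or 0.04 pM, before counting purification. Free drug is probably cleared.

Drug bound to CD3, though, travels with the cells. Assuming 50,000 sites per cell, a million cells carry 5 × 10¹⁰ sites. In an assumed 1 mL well, 1 pM is 10⁻¹⁵ mol, or 6 × 10⁸ molecules. Release from just 6 × 10⁸ / (5 × 10¹⁰) = 1.2% of sites would reach the limit. Occupancy, internalization and volume could move the outcome severalfold either way, so the measurement is needed.

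Does that call for a third arm without bispecific? Both molecules bind CD3, so I would want one if the question were whether carryover alters re-stimulation or viral output. Here, however, the readout is a concentration compared with a fixed limit. An untreated culture could reveal matrix background, but an assay validated for this measurement already covers background and sensitivity. An arm without the PKC agonist would describe material the partner will never receive.

Could I save cells by letting one bispecific stand for both? Their stability and target binding may differ, and both supernatants will be supplied, so each needs its own result. An extra-wash arm would test a remedy before the need is known.

I would keep the two arms as drafted for every donor, Env-targeting and irrelevant-target, each at 400 pM in triplicate with antiretrovirals and PKC agonist. If either yields supernatant above 1 pM, the washing needs revision. I expect any carryover to come mainly from the cells and cannot predict whether it will cross the limit, but I am confident these two arms will tell.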